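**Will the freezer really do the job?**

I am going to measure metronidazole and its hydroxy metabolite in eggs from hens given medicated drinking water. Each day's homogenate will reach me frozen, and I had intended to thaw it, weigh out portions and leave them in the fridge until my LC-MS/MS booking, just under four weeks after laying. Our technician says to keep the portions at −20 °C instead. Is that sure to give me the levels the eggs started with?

**Best answer**

Yes, for that schedule. Both compounds are stable for a month in homogenised egg frozen promptly at −20 °C, and you will need no storage correction.

Your original plan would give falsely low numbers. After about a month at 4 °C, expect less than half of the metronidazole and only around a quarter of the hydroxymetronidazole to be left. Eggs starting at a few micrograms per kilogram could test negative. An internal standard won't help, because you add it at extraction, when the loss has already happened.

The assurance does have a time limit. By three months, even frozen homogenate is down roughly 15% for the parent and 20% for the metabolite, so don't let the booking drift. If any portions do spend weeks in the fridge, freeze them and disclose that, calling detections minimum values and non-detections inconclusive.

Write the laying date on each tube, get it into the freezer straight away, thaw it on extraction day, and finish the analysis within the month.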